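A mutant bacterial channel can pass a nearly normal electric current even though an antibody blot shows no fully assembled channels. Sometimes a second antibody finds them. The first may have been unable to reach its sites among the packed subunits, though scarcity could also contribute.

Researchers studying amyloid have a similar puzzle. Fibrils grown with a certain polymer hardly brighten their standard dye, yet are abundant under the electron microscope. Possibly the polymer coats them. Either test can suggest that something never formed when it has merely escaped detection.

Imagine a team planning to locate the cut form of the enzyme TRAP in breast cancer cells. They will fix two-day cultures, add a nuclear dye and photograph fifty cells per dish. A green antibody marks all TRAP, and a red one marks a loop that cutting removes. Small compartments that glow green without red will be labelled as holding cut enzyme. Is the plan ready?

That label depends entirely on what the team doesn't see. Molecular probes must touch their targets, so whatever prevents contact can imitate absence. The red antibody is in the position of the channel antibody or the amyloid dye, and a loop folded away or covered by another protein would make uncut TRAP look cut.

In fact, such compartments appear even in cells with no detectable cut enzyme, probably because the loop is hidden. The team should first find cells showing only uncut TRAP on a reducing blot, which unfolds proteins and sorts them by size. They should then stain and photograph those exactly like their experimental cells, in at least three independent cultures. If green-only compartments appear there too, the caption should say that they could hold cut enzyme, concealed precursor, or both.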